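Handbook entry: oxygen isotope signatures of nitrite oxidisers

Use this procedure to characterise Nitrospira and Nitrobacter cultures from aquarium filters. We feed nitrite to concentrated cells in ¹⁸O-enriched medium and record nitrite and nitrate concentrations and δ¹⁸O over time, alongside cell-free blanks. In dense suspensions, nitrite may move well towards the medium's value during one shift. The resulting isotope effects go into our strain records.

1. Split each harvest among triplicates at natural abundance, +25, +55 and +110‰. Two levels alone poorly distinguish drift from noise.

2. Put k(δwater + εeq − δnitrite) in the nitrite balance, with εeq about 12‰ at 30°C. Add a fitted biological rate to the blank's k, because cells may accelerate oxygen exchange.

3. Describe new nitrate as ⅔δnitrite + ⅓δwater − E. The data constrain E, which is ⅔εoxidation + ⅓εwater, better than either component.

4. **Fit bottles individually and plot everything, including E, against water δ¹⁸O. Pool only without trends.** Genuine effects ignore the label, but fitted ones can absorb exchange errors that labelling amplifies. Good fits do not exclude this.

5. Where estimates slope, refit at several common k values to see whether the rate explains it. Record what remains as model uncertainty.

6. Permit both signs and compare posteriors with priors, so that assumptions are not recorded as findings.

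7. Prefer near-natural estimates for environmental use, and attach the full range, since they are not proven unbiased. Evidence across organisms is sparse, so repeat step 4 for every strain.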